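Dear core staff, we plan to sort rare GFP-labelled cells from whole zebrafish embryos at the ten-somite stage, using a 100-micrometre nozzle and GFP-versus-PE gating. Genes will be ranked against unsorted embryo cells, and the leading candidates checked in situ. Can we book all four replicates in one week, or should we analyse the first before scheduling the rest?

That depends on what else fluorescence might retrieve from a whole animal, since cells sharing the signal have their transcripts attributed to yours in every replicate. In larvae, abundant pancreatic enzyme RNAs can top the ranking, ahead of stress genes and far ahead of real markers, despite gating and microscopy. Digestive cells probably get sorted along with the targets.

This requires a pancreas that is already making enzymes. At ten somites, about fourteen hours after fertilization, those cells have not differentiated, so there is no reason to hold up the series for them. Book all four sessions, use whole embryos with your usual gate, and take the leading candidates to in situ as planned.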